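A GFP-negative cell can still contain αSMA

When sorting myofibroblasts from reporter mice, it is tempting to confirm that GFP-positive cells contain αSMA and then call the remainder αSMA-negative. That inference is unsafe, because a reporter can give a mostly pure positive population while missing most cells that carry the protein. In αSMA-GFP mouse hearts four days after infarction, most GFP-positive cells contain αSMA, but expect about four in five αSMA-positive cells to lack GFP. By day 10, reporter and protein agree closely in both directions.

The two directions are purity, the share of GFP-positive cells containing αSMA, and capture, the share of αSMA-positive cells showing GFP. Measuring capture exposes the mismatch that purity hides.

To isolate live αSMA-positive cells, harvest at day 10. This is a workable choice, at the cost of losing the early biology. Digest the ventricles to a cell suspension, exclude dead cells with 7AAD, set GFP background using uninjured fibroblasts, and sort.

One possible explanation for the early mismatch is that GFP lags behind the protein as cells switch it on. Another is that the missed cells are vascular mural cells, which also express αSMA and might never show GFP. In injured mouse heart, early αSMA staining is confined to vessels, and substantial staining elsewhere appears around days 7 to 8. Under the second explanation, early GFP-negative fibroblasts could still be a valid negative comparator. Sorting at day 10 works whichever is right.

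When you need another day or use a different system, co-stain a sample for αSMA and a fibroblast marker at your harvest day, and calculate both purity and capture among fibroblasts. Sort on GFP if both are high, and otherwise try a later day.

This pattern is established for one αSMA-GFP line in infarcted heart. For other days, organs and lines, treat agreement as unknown. By default, sort GFP-positive cells from infarcted hearts at day 10, and call a GFP-negative population αSMA-negative only after staining it for the protein.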